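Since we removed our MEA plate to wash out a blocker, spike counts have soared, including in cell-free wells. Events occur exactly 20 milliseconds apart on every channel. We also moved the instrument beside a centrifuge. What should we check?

Check the grounding first, because this is almost certainly mains interference. A 20 millisecond interval is 50 Hz, and cell-free wells cannot fire. Either the move introduced a noise source or ground loop, or handling the plate disturbed its reference connection.

Watch the raw trace from a cell-free well and change one thing at a time.

- Unplug the centrifuge at the wall, since it can interfere even when idle. If the noise disappears, move the instrument back or separate their power supplies.
- Check that the ground lead was reconnected. Run the instrument and computer from one earthed strip, with power bricks away from signal cables.
- Reseat the plate after checking for moisture or salt on the contacts, cleaning them as the manufacturer recommends.
- Make sure medium covers the reference electrodes, with no bubbles left from the washout.

If it persists, run the manufacturer's test plate or a spare containing saline. A clean recording implicates your plate, while continued noise back at the original location warrants a call to support.

Don't interpret these counts as washout rebound, or rely on a notch filter, since sharp artefacts contain harmonics that pass through it. Once the blanks are quiet, let the plate equilibrate for 15 to 30 minutes and record again alongside vehicle-washed wells, noting the time since washout.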